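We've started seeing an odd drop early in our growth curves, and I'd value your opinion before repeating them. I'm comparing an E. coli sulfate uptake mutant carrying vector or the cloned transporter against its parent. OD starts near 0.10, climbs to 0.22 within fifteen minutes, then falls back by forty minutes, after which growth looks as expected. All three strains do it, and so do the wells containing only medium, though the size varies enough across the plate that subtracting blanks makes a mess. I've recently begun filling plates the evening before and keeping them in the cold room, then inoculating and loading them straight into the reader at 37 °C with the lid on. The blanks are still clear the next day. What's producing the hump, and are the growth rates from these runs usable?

The hump almost certainly comes from loading cold plates, since the blanks show it too. There are two likely contributors:

1. Condensation fogs the lid and base, then clears as the plate warms.
2. Dissolved air forms temporary bubbles as the medium warms.

Pull a cold, medium-only plate from the reader at fifteen minutes and look for fog or bubbles. To prevent both, fill plates on the day with prewarmed medium. Alternatively, warm stored plates at 37 °C for an hour, tap out bubbles, inoculate and fit a warm, dry lid.

Your rates should be usable if enough exponential growth remains after the blanks settle. Fit from about 60 minutes, subtracting the settled blank value, and confirm against one prewarmed run. Don't trust the lag times, which include warming up.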